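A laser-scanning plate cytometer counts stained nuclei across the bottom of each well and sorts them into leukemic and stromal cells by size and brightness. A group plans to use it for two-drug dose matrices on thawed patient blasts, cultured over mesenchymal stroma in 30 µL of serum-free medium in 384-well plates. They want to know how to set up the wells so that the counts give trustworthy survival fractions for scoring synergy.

Measured survival is S = (aN)/(bM), where N and M are the true live counts in treated and vehicle wells, and a and b are the fractions detected. It equals N/M only if a = b.

A flat layer keeps detection similar between wells. However, blasts added in fresh medium can make stroma detach and clump with them, merging nuclei unpredictably. Normalization cannot cancel this, so the layer must be preserved.

Medium conditioned by stroma lowers the risk, for unknown reasons. Rinse separate, 70% confluent stromal dishes with PBS and incubate them in screening medium for three days. Centrifuge that medium and suspend the blasts directly in the undiluted supernatant.

Adding volume v to existing volume V gives a conditioned fraction of v/(V + v). The working fraction of one third requires v = V/2, so add 15 µL, at a density of cells wanted per well divided by 15 µL, onto stroma seeded yesterday. Dose after 24 hours and scan 72 hours later.

Protection is incomplete and this format is untested. Compare both media on several samples, inspect for clumps, and repeat badly detached plates.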